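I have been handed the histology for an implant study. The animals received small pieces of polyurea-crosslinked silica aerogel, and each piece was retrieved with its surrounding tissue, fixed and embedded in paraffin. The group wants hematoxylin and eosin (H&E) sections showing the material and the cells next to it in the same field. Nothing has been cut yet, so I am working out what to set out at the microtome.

Normally I would reach for Superfrost, silane or poly-L-lysine slides, but this aerogel readily comes off all three early in staining. It survives processing and cutting, so I would suspect nothing until I found a hole where the implant belonged. I will mount the sections on glass coated with egg albumin, which can hold the material through H&E and coverslipping. The evidence for that choice is limited, so I will stain one slide first and confirm that the aerogel I see before dewaxing is still there under the coverslip.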